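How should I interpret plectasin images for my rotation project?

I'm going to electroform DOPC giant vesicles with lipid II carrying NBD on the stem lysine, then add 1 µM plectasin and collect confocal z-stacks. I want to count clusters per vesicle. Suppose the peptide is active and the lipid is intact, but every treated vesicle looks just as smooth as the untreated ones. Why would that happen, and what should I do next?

Smooth vesicles are what that probe gives with plectasin. The peptide does assemble on lipid II membranes, and clusters are visible when NBD is on the lipid tail.

The reason isn't settled. The lysine side chain remains mobile in the complex and isn't required for binding. However, the backbone of the first three stem residues, lysine included, is rigid, which suggests contact. A dye there may therefore interfere with binding or assembly. Another idea, so far untested, is that assemblies form but dim the dye.

Have lipid II custom-made with NBD at the far end of the isoprenyl tail. Put it in your DOPC vesicles at 0.4 mol%, keep plectasin at 1 µM, and image untreated vesicles too. Since this analogue may not perfectly mimic the natural lipid, verify assembly by atomic force microscopy with 1% unlabelled lipid II, including a membrane without lipid II. That checks for assembly without choosing between the two explanations. Do your counting with the tail probe.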